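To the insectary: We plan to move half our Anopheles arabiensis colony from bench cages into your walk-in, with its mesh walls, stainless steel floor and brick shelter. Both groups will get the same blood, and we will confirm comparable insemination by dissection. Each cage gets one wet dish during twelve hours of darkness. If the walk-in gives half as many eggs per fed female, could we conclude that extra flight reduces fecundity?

Reply: Poor mating would be the usual objection, but your dissections cover that. My concern is that the collector becomes a tiny part of the available surface in one treatment. Whenever animals must deliver what you count to a small target, the count reflects their success in finding it, particularly if the surroundings offer a similar cue.

Here the target is an unlit dish, and the steel around it may resemble water. Eggs laid there would go uncounted, and you would blame flight for a collection loss. So no, that result would not be enough.

Anopheles gambiae often lays on reflective floors in large dark cages, and the working remedy is a dim lamp aimed at the dish all night. For arabiensis this is only a suspicion, so test it first. Put the dish beside the shelter before dusk, and alternate lit and unlit collections. Count eggs in marked, previously cleaned floor patches, scale up to the whole floor, and divide dish eggs by dish plus floor eggs. If the lamp raises that fraction, keep it on through every collection night, and compare total eggs under matched lighting.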